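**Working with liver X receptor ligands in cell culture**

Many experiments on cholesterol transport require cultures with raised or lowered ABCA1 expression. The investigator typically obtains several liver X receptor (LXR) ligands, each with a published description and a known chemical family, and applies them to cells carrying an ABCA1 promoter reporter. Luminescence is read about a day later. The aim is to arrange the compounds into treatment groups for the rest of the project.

Treatment groups should follow the direction measured in the intended cells. Descriptions and families are unsafe substitutes, because small chemical changes alter which coregulators the receptor binds. Three biphenyl sulfones illustrate the difficulty. All have been called inverse agonists, yet BE1218 can partly induce the ABCA1 reporter in astrocytoma cells, while GSK2033 and SR9238 repress it. This assignment is provisional and needs checking in each new system.

Titrate every ligand in the experimental medium, initially no higher than 1 µM, with vehicle and T0901317 as references. Then calculate:

Response = 100 × (compound − vehicle)/(T0901317 maximum − vehicle)

Full agonists level off near 100, partial agonists level off at a smaller positive value, and suppressors fall below zero. Form groups from the value at the working concentration, without ranking differences smaller than replicate error. Verify them against endogenous transcripts and viability.

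Recruitment of the coactivator SRC1 to LXRβ, measured by TR-FRET, provides useful corroboration. It cannot replace the cellular measurement, since a ligand may recruit fully and still induce only partially.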